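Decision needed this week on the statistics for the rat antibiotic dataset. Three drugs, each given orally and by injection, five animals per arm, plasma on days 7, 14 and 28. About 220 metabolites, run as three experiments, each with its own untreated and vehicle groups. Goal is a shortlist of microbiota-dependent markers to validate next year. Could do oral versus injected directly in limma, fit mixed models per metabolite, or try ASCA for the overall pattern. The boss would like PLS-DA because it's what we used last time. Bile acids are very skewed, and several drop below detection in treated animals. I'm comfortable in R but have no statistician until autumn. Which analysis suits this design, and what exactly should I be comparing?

Use limma, comparing each treated arm with its own experiment's vehicle group, matched by route where possible. Oral versus injected should be secondary, because that contrast can cancel your best markers. Repeated injections can lower hippurate and secondary bile acids too, even with a poorly absorbed, renally cleared drug like vancomycin, possibly through biliary delivery to the gut.

1. Log2-transform and fit each experiment separately, with a coefficient for each group and day. Handle repeated sampling with duplicateCorrelation, blocking on rat. Mixed models mainly help if many samples are missing.

2. Test treated minus vehicle averaged over days, at 5% FDR, then inspect individual days. Use untreated versus vehicle to flag handling effects.

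3. Keep frequently undetected bile acids, since disappearance may be your strongest signal. Use censored regression for partial loss, or Fisher's exact test on detection at one prespecified day. Reserve half-limit substitution for occasional gaps.

4. Shortlist metabolites moving the same way with at least two oral drugs and on two days, ranked by effect size. Keep those that injection also changes. Falling secondary bile acids in an injected arm suggest gut exposure, especially if taurine-conjugated primary bile acids rise, and fecal drug levels would confirm it. Hippurate also depends on the host, so check kidney injury markers. These remain candidates until confirmed by recolonization or in germ-free animals.

ASCA makes a good overview figure. PLS-DA overfits easily with five per arm, so if your boss wants it, keep it supplementary, with cross-validation and permutation by rat. If cagemates shared a treatment, treat the p-values as optimistic.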